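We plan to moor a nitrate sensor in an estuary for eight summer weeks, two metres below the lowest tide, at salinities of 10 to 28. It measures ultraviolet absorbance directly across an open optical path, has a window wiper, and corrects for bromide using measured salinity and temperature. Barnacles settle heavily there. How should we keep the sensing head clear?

Sea salt absorbs ultraviolet light too, but your bromide correction already addresses that. The customary barnacle defence is a copper guard, which sheds a little of itself into the water about to be measured. Such additions can depress a reading when they disrupt a reaction needed for detection.

That happens in Griess nitrate analysers, where copper intakes can make estuarine water read 20–90% low, apparently because Cu(I) destroys the intermediate that forms the dye. Your instrument, however, measures light absorbed by nitrate itself. It has no reduction step or dye chemistry for copper to spoil.

Fit the manufacturer's copper guard, leaving the optical path open to the current. Set the wiper to sweep before readings, and clean the head and check the blank at your normal service visits.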